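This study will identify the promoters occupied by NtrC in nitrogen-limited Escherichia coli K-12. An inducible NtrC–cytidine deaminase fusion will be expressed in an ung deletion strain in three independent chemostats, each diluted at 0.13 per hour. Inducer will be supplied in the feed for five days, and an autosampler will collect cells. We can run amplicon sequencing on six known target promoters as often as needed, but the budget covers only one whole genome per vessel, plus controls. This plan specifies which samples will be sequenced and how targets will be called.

The primary sample will be the one at the measured editing maximum. We will not default to day five. Although edits are inherited, their bulk frequency can peak around the first day and then drop under continued induction, probably because edited cells grow more slowly. Even neutral edits are lost when they share a genome with costly ones.

Our vessels undergo 0.13 × 24/ln 2, or about 4.5, generations daily. Absent new editing, a fractional growth deficit s scales the odds of being edited by 2^(−sg) over g generations. A hypothetical 10% deficit would cut those odds more than threefold between days one and five.

1. Before the run, we will confirm that a highly active deaminase is joined by a short linker to the end of NtrC farthest from its DNA-binding domain.
2. We will freeze pellets at 0, 8, 16, 24, 36, 48, 72 and 120 hours. The optimum in a chemostat is unknown, so sampling brackets 24 hours widely.
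3. We will plot the most edited base of each amplicon against time, covering strong and weak targets, and select the time at which the panel is highest. We will not fit 1 − exp(−kt), which cannot describe a fall. A decline across the panel will not by itself count as construct failure.
4. We will sequence that time point from all three vessels at about 100-fold coverage and retain shared C-to-T and G-to-A variants.
5. We will subtract variants in the parent and in matched empty-vector and deaminase-only cultures, and flag sites also seen with unrelated regulators.
6. We will seek a motif within 100 bases on each side of promoter edits and test new candidates in binding assays.

Edit frequencies will not be reported as affinities, and unedited promoters will not be classed as unbound.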